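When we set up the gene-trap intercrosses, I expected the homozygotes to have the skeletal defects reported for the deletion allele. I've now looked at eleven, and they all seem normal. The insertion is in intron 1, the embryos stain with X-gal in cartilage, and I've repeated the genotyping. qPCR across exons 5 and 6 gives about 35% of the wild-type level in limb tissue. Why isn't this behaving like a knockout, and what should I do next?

Your allele is most likely a hypomorph, because some transcripts splice around the trap and join exon 1 to exon 2 normally. For many genes, 35% of normal message is enough to build a normal skeleton. X-gal staining shows that the trap is used, but not how efficiently.

The next possibility is an alternative promoter downstream of the insertion, which could give functional protein, especially if the start codon is in exon 2. Less likely, the published phenotype depends on strain background, or on the deletion or its selection cassette disturbing a neighbouring gene.

I would first run RT-PCR from exon 1 to exon 2 or 3 on homozygous limb RNA and sequence the product. Then quantify the exon 1 to 2 junction alongside exons 5 to 6 in three or four embryos per genotype. If both are near 35%, you have splicing around the trap. If the first junction is nearly absent, use 5' RACE to find the alternative start. A western blot with a C-terminal antibody will show how much protein remains and whether it is full length.

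Meanwhile, stain E18.5 skeletons with Alcian blue and alizarin red, and measure the reportedly affected bones against littermates, blind to genotype. Mild shortening or delayed ossification is easily missed in intact embryos. Check that homozygotes make up about a quarter of your litters, too.

The most informative cross is to the deletion allele, if you can get it. Trap/deletion embryos should have roughly 18% of normal message, and defects in them, with normal deletion heterozygote littermates, would support a dosage threshold. If they also look normal, confirm that deletion homozygotes show the phenotype in your colony.

If you need a true null, use that deletion or remove an early, shared, frameshifting exon with CRISPR. Keep the trap, since it gives you both an expression reporter and the mild end of an allelic series.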